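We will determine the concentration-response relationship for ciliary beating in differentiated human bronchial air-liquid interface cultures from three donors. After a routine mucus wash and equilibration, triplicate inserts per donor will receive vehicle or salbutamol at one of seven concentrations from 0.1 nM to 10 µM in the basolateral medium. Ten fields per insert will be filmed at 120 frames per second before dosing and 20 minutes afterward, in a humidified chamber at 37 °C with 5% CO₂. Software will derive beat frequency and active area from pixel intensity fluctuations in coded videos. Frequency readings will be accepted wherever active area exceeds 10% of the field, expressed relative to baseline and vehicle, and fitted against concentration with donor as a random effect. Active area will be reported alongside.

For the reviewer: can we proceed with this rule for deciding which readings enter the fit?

An inclusion threshold can distort a concentration-response curve when the treatment determines which fields pass it. The clearest case is a compound that stops cilia, because the most affected fields drop out and the survivors make beating look nearly normal. The question for this proposal is whether salbutamol is likely to move many fields across the 10% line.

I expect that it will not. As a beta-2 agonist, it raises cyclic AMP and should mainly speed up cilia that are already beating. Twenty minutes is too short to change the number of ciliated cells, and ciliary arrest is not expected at concentrations up to 10 µM. Some sluggish cilia might become detectable and lift a marginal field over the threshold, slightly diluting the rise in frequency. In well-differentiated cultures this should be a small effect, and substantial recruitment would show in the active area that the authors already intend to report.

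The rule also depends on pixel fluctuations being a fair measure of beating at every dose. Recording at 120 frames per second resolves frequencies up to 60 Hz, well above the roughly 10 to 20 Hz expected, so stimulated cilia should not be lost through undersampling. Moving mucus can create spurious signal or restrain beating, but the cultures are washed and equilibrated, and basolateral dosing avoids adding liquid to the surface being filmed. The chamber limits cooling, drying and pH drift, while the baseline and vehicle readings account for remaining changes over time.

The precise figure of 10% is somewhat arbitrary, but its purpose is sound, since a field with very little movement gives an unreliable frequency. Excluding such fields means that the curve describes regions with appreciable beating, which suits the stated aim. A sparsely ciliated donor may lose more fields, but that loss should be similar across concentrations and cost mainly precision. Automated analysis of coded videos leaves little room for selective acceptance.

I am fairly confident that the rule will not materially bias this fit, and I recommend proceeding as written.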